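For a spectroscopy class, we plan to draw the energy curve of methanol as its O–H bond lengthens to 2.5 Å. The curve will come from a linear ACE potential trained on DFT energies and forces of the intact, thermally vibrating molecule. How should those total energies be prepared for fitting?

A quick mean-centered fit would give separated atoms the energy of bound methanol. Write E = Σ_Z N_Z E0(Z) + interactions, with N_Z atoms of element Z. Interactions vanish at full separation, so E0(Z) should be the isolated-atom energy. Compute it with the training settings, fix it, and fit E − Σ_Z N_Z E0(Z), uncentered, together with forces.

This gives ethanol a qualitatively correct O–H curve where mean-centering fails, possibly because of that limit. For methanol, start here, accept slightly higher test error, and check about ten DFT points along the stretch before drawing it.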